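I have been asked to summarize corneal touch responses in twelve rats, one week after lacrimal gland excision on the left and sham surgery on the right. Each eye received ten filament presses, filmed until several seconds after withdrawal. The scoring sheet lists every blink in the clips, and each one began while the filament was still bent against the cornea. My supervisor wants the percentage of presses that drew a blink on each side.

A hasty tally would overstate sensitivity if it included blinks that began just after the filament lifted. A week after gland excision, eyes can respond weakly to pressure yet blink often on release, so pooling the two can make a loss look like hypersensitivity. On my sheet, however, every closure began during contact, although filming continued well beyond it. There are no release blinks to separate, and the ordinary count is right. I will calculate 100 × presses with a blink / valid presses for each eye and compare sides within each rat.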